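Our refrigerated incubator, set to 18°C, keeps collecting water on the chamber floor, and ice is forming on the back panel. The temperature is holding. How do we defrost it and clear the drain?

A manual defrost and a warm water flush will usually fix this, since a blocked or frozen drain is the likeliest cause. Move your samples, unplug the unit, remove the shelves and leave the door open with towels on the floor. Allow several hours, or overnight for ice hidden behind the panel. Bowls of warm water speed things up, but avoid scrapers and heat guns, which can damage the coil or liner.

Look for the drain in the trough below the back panel. Syringe warm water through it, easing out any slime with soft tubing, until it runs freely into the tray, usually near the compressor. Straighten any kinks, empty the tray and check that the unit is level. Some models have a capped drain or none, so check the manual. Dry everything, restart, and let it settle at 18°C before reloading.

If ice returns within a week or two, moisture is probably getting in. Close the door on a strip of paper at several points, and clean or replace the gasket if it slides out easily. Plug unused ports, cover open liquids and enable automatic defrost if fitted.

Light frost can be normal because the coil runs much colder than the chamber. Call for service if thick ice persists or the circulation fan has stopped.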